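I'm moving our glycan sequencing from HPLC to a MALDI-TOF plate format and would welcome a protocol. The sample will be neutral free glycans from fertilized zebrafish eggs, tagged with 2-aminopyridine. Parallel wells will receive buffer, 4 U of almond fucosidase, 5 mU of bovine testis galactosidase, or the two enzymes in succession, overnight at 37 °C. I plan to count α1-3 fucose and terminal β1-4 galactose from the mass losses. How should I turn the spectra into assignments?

Treat a mass loss as informative, but don't turn an unchanged mass into a count of zero. At your doses, egg glycans assigned a Galβ1-4Gal cap can keep both their galactose and their α1-3 fucose. How often or how completely has not been measured. Changing the detector cannot help, because the resistance occurs in the digest.

1. Assign compositions from the buffer well. Flag ions with more hexoses than the core and one galactose per antenna account for, such as Hex7HexNAc3dHex2. These are possible caps, since mass reveals neither sugar identity nor linkage.
2. Add wells containing an authentic glycan with a capped, fucosylated antenna. If you cannot get one, purify a flagged glycan and use that, remembering that its survival is no evidence of absence.
3. Run each enzyme at your planned dose and, experimentally, at ten times that dose, which is 40 U of fucosidase or 50 mU of galactosidase. In the sequential wells, add fucosidase first.
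4. Include Galβ1-4GlcNAc and Lewis x controls. They demonstrate activity on ordinary antennae only.
5. Count losses of 162 Da for hexose and 146 Da for fucose. Check that they exceed what any uncapped antenna could supply, because one antenna can digest while another stays whole.

Why would these glycans resist? Nobody knows yet. The cap might be a poor galactosidase substrate that also shields the fucose. Alternatively, nearby fucose or insufficient enzyme might account for the surviving galactose.

Adopt a set of conditions only if it cleaves the capped antenna. If none does, list the surviving structures as "resistant, unresolved" and take them to MS/MS against standards, methylation analysis or NMR. Assign a zero only when a cap-validated digest or one of those methods backs it.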